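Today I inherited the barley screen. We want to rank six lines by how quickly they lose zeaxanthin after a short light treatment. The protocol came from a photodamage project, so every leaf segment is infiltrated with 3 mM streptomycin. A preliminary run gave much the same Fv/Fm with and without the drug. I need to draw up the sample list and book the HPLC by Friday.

I need water-infiltrated segments for every line, and the ranking should come from those. Streptomycin can slow zeaxanthin removal under stress too mild to separate the Fv/Fm curves, so the preliminary run cannot clear it. Nor can I rely on the epoxidase being a nuclear gene product, because the slowing seems indirect. If uptake varies between lines, I might partly be ranking how well they absorb an antibiotic.

My list will cover both treatments before illumination, at its end, and across four hours at 10–20 µmol photons m⁻² s⁻¹. I will darken each segment for five minutes, read Fv/Fm and freeze it. With Z for zeaxanthin, A for antheraxanthin and V for violaxanthin, my score is 100 × (Z + 0.5A)/(V + A + Z). Within a line, a slower drop from the same maximum would implicate the drug.

I have no evidence for barley itself, so I will pilot one line and choose replication to resolve roughly ten points. I will also check uptake by seeing whether treated segments fail to regain Fv/Fm after severe stress.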